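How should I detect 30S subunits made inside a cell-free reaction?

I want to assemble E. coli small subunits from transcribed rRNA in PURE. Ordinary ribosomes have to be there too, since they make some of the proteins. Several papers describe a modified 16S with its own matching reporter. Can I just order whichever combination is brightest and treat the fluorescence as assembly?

Brightness is a poor guide. Subunits made from unmodified parts are less active than native ones, so a little reporter translation by your ordinary ribosomes can inflate or bury their signal.

Order a published orthogonal Shine–Dalgarno (SD) pair, but test it in your own mix. Some labs see no leak, while others get about 10% of normal expression.

Give native ribosomes the candidate reporter (output A) and, separately, a normal reporter (B). Give engineered subunits the candidate (C), and include a blank without 16S. You want a small A/B, which is leak, and a large C/A, which is discrimination.

If A sits at background, carry on. If it doesn't, one remedy is to use the complement of the standard strong SD and likewise complement the anti-SD. The reporter then resembles the native 16S tail and should pair poorly with it. Maintain antiparallel pairing and start-codon spacing, and add purified bS1. Background-level leak, about 2%, is possible but may not transfer to your setup, so repeat the test.

Those subunits will also read other messages. That is fine, because detection only requires native ribosomes to leave the reporter alone.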